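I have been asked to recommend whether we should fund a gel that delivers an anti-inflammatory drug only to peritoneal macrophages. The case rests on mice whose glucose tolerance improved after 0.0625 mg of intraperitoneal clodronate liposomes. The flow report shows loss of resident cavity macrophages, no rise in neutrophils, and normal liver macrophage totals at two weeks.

I cannot recommend a target yet, because the benefit might originate in the liver. This dose kills most Kupffer cells within a day even when the cavity stays uninflamed, and incoming monocytes restore the totals. Omental macrophages may also be affected.

I will request 24-hour counts from all three sites, plus the TIM4-positive fraction of all Kupffer cells at two weeks. A fraction below controls would indicate replacement. Funding should depend on an independent test, such as whether returning purified cavity macrophages to depleted mice abolishes the improvement.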